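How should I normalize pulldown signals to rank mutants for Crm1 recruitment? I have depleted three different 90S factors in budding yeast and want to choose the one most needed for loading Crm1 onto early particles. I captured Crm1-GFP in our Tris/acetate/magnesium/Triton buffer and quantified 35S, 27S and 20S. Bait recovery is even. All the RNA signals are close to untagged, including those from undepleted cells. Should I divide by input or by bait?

First repeat the pulldowns in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with RNase and protease inhibitors. Adopt the full recipe; you needn't add Ran. Your buffer suits assembly factors but can strip Crm1 of every pre-ribosome, so you would be ranking background. The evidence is only qualitative, so try both buffers on one undepleted extract. Once that control enriches 35S, 27S and 20S, compare mutants by RNA recovered relative to input, corrected for bait.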